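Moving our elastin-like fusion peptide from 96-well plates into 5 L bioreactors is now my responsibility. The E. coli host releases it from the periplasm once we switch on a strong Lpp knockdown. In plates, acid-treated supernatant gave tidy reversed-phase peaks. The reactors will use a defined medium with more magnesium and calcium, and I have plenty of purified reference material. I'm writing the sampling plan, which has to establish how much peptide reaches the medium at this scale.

Those tidy peaks validate the plate assay only. In a reactor, the same strain can give almost no signal after acid treatment despite releasing plenty of peptide, probably packaged in outer membrane vesicles. Extra magnesium and calcium might stabilize the vesicles, although that is unproven. Recovering spiked reference material would say nothing about opening them.

The plan needs these steps:

1. At each time point, I'll spin out cells and save the supernatant as it is, because filtering, ultracentrifuging or acidifying may remove vesicles.
2. I'll solubilize it in hot SDS sample buffer and load serial dilutions on a Tricine gel with reference dilutions and an uninduced sample.
3. I'll quantify the full-length Coomassie band where the standards respond linearly, then divide its micrograms by the microliters of undiluted supernatant loaded to get g/L.
4. I'll assay early, middle and late samples by HPLC too, and switch only if all agree within replicate error.

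Any later change of medium, scale or knockdown strength will mean repeating that comparison.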